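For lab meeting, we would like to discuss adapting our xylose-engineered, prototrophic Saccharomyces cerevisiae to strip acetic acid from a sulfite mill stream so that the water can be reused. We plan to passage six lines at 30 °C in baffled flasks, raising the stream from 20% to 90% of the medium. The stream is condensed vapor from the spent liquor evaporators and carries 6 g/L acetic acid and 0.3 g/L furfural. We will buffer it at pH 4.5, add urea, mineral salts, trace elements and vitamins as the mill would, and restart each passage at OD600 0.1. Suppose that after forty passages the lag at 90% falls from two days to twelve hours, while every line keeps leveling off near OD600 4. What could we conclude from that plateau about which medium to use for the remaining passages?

Does a fixed plateau mean that the medium is deficient or still toxic? I first need to ask what the cells are eating. Sugars are not volatile, so evaporator condensate should contain essentially no xylose, and the supplements supply no useful growth carbon. Acetic acid is the main stated substrate.

How much growth would it support? At 90%, there is 0.9 × 6 = 5.4 g/L. Assuming 0.3 g of biomass per gram, I get 5.4 × 0.3 ≈ 1.6 g/L. At an assumed 0.4 g/L per OD unit, that gives 1.6 ÷ 0.4 = 4. Both factors are rough, but the plateau sits where complete consumption would put it. Adaptation could shorten the lag without raising that ceiling.

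Could something else stop growth there? Nitrogen, minerals and vitamins are supplied, so I doubt a deficiency. Furfural mainly prolongs lag and is converted by the cells, while limited oxygen in baffled flasks should slow growth rather than cap it. I would also expect a toxicity ceiling to move as tolerance improved. I cannot dismiss pH so easily, because consuming the acid could overwhelm the buffer and stall growth with acetate remaining. Optical density cannot distinguish that from exhaustion.

Would adding sugar help? It would raise the OD, but favor growth on a substrate the stream lacks, and glucose would repress acetate use. Xylose performance might drift without selection, but stripping this condensate does not require it.

What would I choose, then? I would keep the same 90% medium without added sugar, and judge progress by lag and acetate removal rate. My one precaution is to measure residual acetate and pH in a plateau sample from each line. I am fairly confident the acetate will be nearly gone, meaning the yeast levels off because it has finished the job.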